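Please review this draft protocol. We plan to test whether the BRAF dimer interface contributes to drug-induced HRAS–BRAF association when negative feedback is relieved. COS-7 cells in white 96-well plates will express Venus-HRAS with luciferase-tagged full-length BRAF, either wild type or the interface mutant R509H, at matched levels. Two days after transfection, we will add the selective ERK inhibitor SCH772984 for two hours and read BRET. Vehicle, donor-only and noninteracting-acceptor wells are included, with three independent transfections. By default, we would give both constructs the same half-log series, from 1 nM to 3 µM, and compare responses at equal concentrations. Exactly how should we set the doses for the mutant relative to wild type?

The mutant would need its own doses if a given concentration inhibited the drug's target differently in the two sets of cells. With a RAF inhibitor that would worry me, since dimerization and drug binding are coupled, and a weak R509H response could simply reflect different occupancy. But SCH772984 binds ERK, which is the same endogenous protein in both conditions. Changing BRAF's interface should alter neither that affinity nor drug entry.

Could the mutant still shift the curve indirectly? R509H signals less well, so its cells might start with less ERK activity and less feedback to relieve. I could then mistake a smaller response for a direct requirement for the interface in RAS binding. This seems the most plausible way to be misled, but both conditions retain endogenous RAFs and overexpress HRAS, and the vehicle wells will show whether basal association differs. It limits how direct a mechanism I can claim, yet extra drug could not relieve feedback that was absent, so it doesn't argue for different doses.

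Might the range miss a shifted response? The series has eight concentrations spanning about 3,000-fold. As I recall, SCH772984 acts in cells at tens to a few hundred nanomolar, so 3 µM should leave room for a severalfold shift, and the full curves will distinguish altered potency from a lower plateau. Going higher for the mutant alone would invite unequal off-target effects, while adjusting doses to equalize BRET would erase the difference I want to measure.

Two hours should be enough for feedback phosphorylation to turn over, with little change in protein abundance. Matched expression and the donor-only and noninteracting-acceptor wells cover the main BRET artifacts.

Unequal target inhibition is therefore an unlikely source of error. I'll give R509H exactly the same half-log series as wild type, 1 nM to 3 µM, and compare at equal concentrations as drafted.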